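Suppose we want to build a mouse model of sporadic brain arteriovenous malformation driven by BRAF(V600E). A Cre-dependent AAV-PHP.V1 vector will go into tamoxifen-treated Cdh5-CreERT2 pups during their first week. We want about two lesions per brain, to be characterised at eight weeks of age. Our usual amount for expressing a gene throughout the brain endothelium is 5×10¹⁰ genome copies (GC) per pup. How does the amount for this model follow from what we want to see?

A lesion begins when vector reaches endothelium, the oncogene is switched on, and affected cells build an abnormal vessel. More vector provides more opportunities, and more lesions endanger the animal. A delivery protocol aims to reach a vast number of cells, whereas we need about two successful starts in an entire brain. The usual dose is therefore no guide to ours.

The gap can be enormous. With KRAS(G12D) in this line at P5, 6×10¹⁰ GC kills by P20, and 1×10⁹ GC still gives dozens of lesions and shortens survival. Just 3×10⁷ GC gives about two and allows adulthood, possibly reflecting a high susceptibility of newborn endothelium.

The chance that an affected cell starts a lesion could differ for BRAF, so we must measure the relation between dose and count. Fix the injection day, include empty-vector controls with tamoxifen, and monitor closely. Record deaths to eight weeks and count whole brains. We will pilot 5×10¹⁰, 1×10¹⁰, 1×10⁹, 1×10⁸ and 1×10⁷ GC, refine about threefold, and adopt the dose leaving most mice alive with one to three lesions.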